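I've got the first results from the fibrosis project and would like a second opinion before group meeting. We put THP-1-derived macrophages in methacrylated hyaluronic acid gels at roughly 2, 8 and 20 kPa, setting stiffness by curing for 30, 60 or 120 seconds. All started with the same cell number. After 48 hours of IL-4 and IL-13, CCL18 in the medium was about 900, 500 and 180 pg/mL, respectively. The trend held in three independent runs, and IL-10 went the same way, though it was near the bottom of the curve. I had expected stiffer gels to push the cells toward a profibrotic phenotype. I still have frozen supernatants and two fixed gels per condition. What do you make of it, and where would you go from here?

The trend looks real, but I wouldn't attribute it to stiffness yet. Longer curing also increases radical exposure and tightens the network, and CCL18 and IL-10 falling together could reflect a general loss of output. I'd give IL-10 little weight so near the assay floor.

I'd consider these explanations, in order:

1. Longer curing left fewer healthy cells. Equal seeding doesn't guarantee equal survival, so normalize to live cells at harvest.
2. The tighter gels retain CCL18 or slow cytokine entry. CCL18 is small but positively charged, so it may also bind hyaluronic acid.
3. The cells really polarize less. That is plausible in 3D, where stiffer gels confine cells and results from flat substrates often don't carry over.

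Before group meeting, I'd use what you have:

1. Stain one fixed gel per condition with DAPI and phalloidin, and count intact and fragmented nuclei at several depths. Similar counts would make cell loss an unlikely explanation for a fivefold drop.
2. Section the second and stain for CD206, since sectioning avoids unequal antibody penetration. Treat this as supporting evidence, because CD206 can be weak in THP-1 cells.
3. Assay the supernatants for something outside the IL-4 program, such as IL-8. A parallel fall suggests a general effect, while steady or rising levels favor a phenotype change. LDH is unreliable after freezing.

For the next run, hold the cure constant and vary stiffness through the degree of methacrylation. Changing polymer concentration is easier, though it also changes ligand density. Include unstimulated gels, live/dead staining at 2 and 48 hours, and qPCR for CCL18, MRC1 and TGM2. Also cast cell-free gels with known CCL18 and measure release. If transcripts fall while viability holds, you have a much stronger biological case, worth confirming in primary macrophages.

If survival is poor and you differentiate before casting, try encapsulating monocytes, giving 200 nM PMA for 72 hours in the gel, and washing before IL-4 and IL-13. THP-1 cells can survive photocuring in PEG better as monocytes. That varies between setups and may not carry over to hyaluronic acid, so check viability and CD11b with both orders at each stiffness.

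At the meeting, I'd say that secreted CCL18 falls reproducibly with increasing crosslinking, with survival and transport still to be tested.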